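A green glow spreading over a zebrafish atrium can suggest extra pacemaker tissue in a heart that has lost it. The pacemaker reporter fgf13a:EGFP also labels the heart's outer covering. In mutants lacking nr2f1a and isl1, covering cells gather on and in the atrial wall, turning a minor signal into a prominent one.

A label is exclusive only among the cells present when it was tested. Change the tissue's condition, and others may answer to it.

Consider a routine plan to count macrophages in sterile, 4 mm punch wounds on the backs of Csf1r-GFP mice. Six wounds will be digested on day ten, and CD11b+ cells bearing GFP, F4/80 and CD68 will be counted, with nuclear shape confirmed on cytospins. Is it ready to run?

Wounding, like the fish mutations, changes which cells are present, and any newcomer bearing these markers would swell the macrophage count. Unlike the heart, a digest has no layers to help expose it.

In virus-infected skin, Ly6G+ cells that probably don't come from monocytes can carry all three markers, look mononuclear and accumulate after monocytes. Neither agreement among the markers nor late sampling excludes them. Whether sterile wounds recruit them is untested, so add this check before running:

1. Stain for Ly6C and Ly6G, using clone 1A8. Anti-Gr-1 binds both antigens.
2. Gate CD11b+ singlets lacking CD19, CD90 and NK1.1.
3. Separate Ly6G− from Ly6G+ cells, then read the macrophage markers in each.
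4. If Ly6G+ cells are rare, proceed as planned. Otherwise, report them separately, and ideally examine them in separate CX3CR1 reporter mice.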